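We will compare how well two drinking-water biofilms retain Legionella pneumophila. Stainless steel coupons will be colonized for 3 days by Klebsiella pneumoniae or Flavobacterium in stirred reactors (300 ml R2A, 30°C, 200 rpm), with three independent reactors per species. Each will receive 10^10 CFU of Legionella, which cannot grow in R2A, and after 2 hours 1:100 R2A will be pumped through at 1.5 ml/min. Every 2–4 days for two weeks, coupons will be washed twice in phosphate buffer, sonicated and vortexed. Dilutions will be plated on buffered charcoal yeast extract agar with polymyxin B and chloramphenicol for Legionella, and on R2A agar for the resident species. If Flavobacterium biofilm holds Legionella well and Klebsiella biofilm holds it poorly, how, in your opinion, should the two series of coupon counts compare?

With an inoculum this large, the first question is whether suspended Legionella could carry through the washes and mask a difference. You start at about 3 × 10^7 CFU/ml, but the flow gives a dilution rate of 0.3 per hour. With good mixing and no growth, that leaves roughly 20 CFU/ml of the original suspension after two days and essentially none after four. Two washes make the remaining carryover negligible.

Legionella could also attach directly to exposed steel. To erase the contrast, that attachment would have to rival retention by Flavobacterium through days of stirring and washout. Both sets of coupons are already colonized, and the Legionella cannot multiply in this medium, so I would expect a low background at most. A reactor with uncolonized coupons would measure it if you need to interpret small residual counts.

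The chloramphenicol plates imply that you are using a resistance-marked strain. Provided that is so, recovery should be similar in both series. An unmarked strain is normally susceptible and would need a different selective supplement.

I would expect the Flavobacterium coupons to give clearly higher Legionella counts, holding fairly steady or declining slowly over the two weeks. Counts from Klebsiella coupons should start lower, fall faster, or both, and may reach the detection limit. Since your first sample comes after most of the washout, a gap at that point could reflect either poorer attachment or early loss, while a widening gap would show poorer continued retention. Plot log CFU per square centimetre against time alongside the R2A counts, which will tell you whether Legionella is leaving a stable biofilm or being lost as the biofilm itself sloughs.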